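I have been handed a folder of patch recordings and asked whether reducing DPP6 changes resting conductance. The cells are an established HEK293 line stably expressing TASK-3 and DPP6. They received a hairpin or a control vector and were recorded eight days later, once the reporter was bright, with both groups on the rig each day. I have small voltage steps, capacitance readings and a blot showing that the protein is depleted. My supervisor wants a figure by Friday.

A knockdown can only remove a conductance that the cells have already developed. That matters in primary mouse cerebellar granule neurons, which are still changing electrically at 8–10 days in culture and seem to show a much larger DPP6 effect from about two weeks. With those cells I would want recordings from days 14–18, since matched controls could not make up the missing signal.

My folder, though, comes from an established HEK293 line. These cells express both proteins from stable constructs and are not passing through neuronal maturation. The eight days only had to allow the protein to fall, and the blot shows that it did. I can use the recordings as they are.

I will calculate G = ΔI/ΔV near rest for every cell, check capacitance for differences in size, and compare hairpin with control within each independent transduction. The figure will show individual cells and the mean difference with its confidence interval. Whether that difference is large or small, I will report it as the result for this line.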